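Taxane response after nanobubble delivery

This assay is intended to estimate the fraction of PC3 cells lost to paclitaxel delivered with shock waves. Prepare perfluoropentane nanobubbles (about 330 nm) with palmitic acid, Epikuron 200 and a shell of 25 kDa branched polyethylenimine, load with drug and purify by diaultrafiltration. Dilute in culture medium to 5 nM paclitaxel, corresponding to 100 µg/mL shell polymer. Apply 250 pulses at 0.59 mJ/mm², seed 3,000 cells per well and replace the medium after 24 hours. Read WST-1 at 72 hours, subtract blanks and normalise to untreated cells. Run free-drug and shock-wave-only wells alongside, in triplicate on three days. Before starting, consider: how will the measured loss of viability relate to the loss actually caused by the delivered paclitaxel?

The obvious reading is that the fall in WST-1 signal represents cells lost to paclitaxel, and that any loss beyond the free-drug and shock-wave-only wells reflects improved delivery. A concentration of 5 nM is around the range where PC3 cells respond partially, so better uptake could plausibly make a visible difference.

That reading requires the carrier to be nearly harmless at the dose used. Branched 25 kDa polyethylenimine damages plasma and mitochondrial membranes, and typically halves the viability of cultured cells at roughly 10–30 µg/mL over a day. Here the cells receive 100 µg/mL for 24 hours, at low seeding density. Binding to the lipid shell and to serum proteins may soften its effect, but cannot be counted on to offset a several-fold excess. Diaultrafiltration does not solve this, because the stated amount is the shell itself. Shock waves may add further injury by collapsing bubbles attached to the cells, and changing the medium will not reverse damage already done.

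Neither comparison group contains polymer, so all of this injury would be credited to the drug. For illustration, if empty bubbles with shock waves left 15% viability and loaded bubbles left 10%, the assay would report a 90% loss when paclitaxel had added only five percentage points.

Include drug-free nanobubbles at the same polymer concentration, with and without shock waves, and compare loaded with empty bubbles under identical treatment. If the empty bubbles kill most cells, there will be too little signal left to measure a drug effect. Titrate them first, then raise the drug loading so that 5 nM comes with a tolerated polymer dose, probably a few µg/mL, or use a gentler shell.

As designed, the measured loss will very likely overstate the loss caused by paclitaxel, and much of it may be carrier toxicity.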